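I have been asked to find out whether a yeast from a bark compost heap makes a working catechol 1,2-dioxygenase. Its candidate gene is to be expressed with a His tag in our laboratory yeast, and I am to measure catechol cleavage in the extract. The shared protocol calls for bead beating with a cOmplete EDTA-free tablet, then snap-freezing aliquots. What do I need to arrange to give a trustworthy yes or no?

My biggest decision comes before the assay. In His-tagged Acdo1p from its native Blastobotrys raffinosifermentans, that tablet can remove upwards of 90% of activity, liquid nitrogen freezing wipes it out, and lysate loses about half during a day in the fridge. My candidate may behave differently, but I cannot trust a negative obtained that way.

First, I will book the spectrophotometer for harvest day and grow an empty-vector strain in parallel. I will break the fresh cells cold, near pH 7.5, without tablet or EDTA, and assay at once, setting some aside to check solubility.

Next, I will follow 260 nm at 20-25°C with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. EDTA, nickel, zinc and polyethylene glycols stay out, since all strongly inhibit Acdo1p. I also need a known-active control, although one from another species cannot prove that my buffer suits this candidate.

I will subtract the empty-vector slope, then calculate U/mL as (net absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume).

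Should degradation force me to use an inhibitor, I will divide fresh, untreated lysate, add water to one half and inhibitor to the other at our normal dose and exposure time, and adopt it only if the rate holds.

For later work, I will promptly purify by metal affinity, desalt into PBS at pH 7.4 and refrigerate at 4°C. Acdo1p keeps for about eight weeks that way, though I will monitor my own protein. Freezing would need checking even with a cryoprotectant.

Iron loading, tag position and other substrates can wait until I see soluble protein that is inactive in fresh, inhibitor-free extract. I am crossing the tablet and the freezing step off my copy of the protocol.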